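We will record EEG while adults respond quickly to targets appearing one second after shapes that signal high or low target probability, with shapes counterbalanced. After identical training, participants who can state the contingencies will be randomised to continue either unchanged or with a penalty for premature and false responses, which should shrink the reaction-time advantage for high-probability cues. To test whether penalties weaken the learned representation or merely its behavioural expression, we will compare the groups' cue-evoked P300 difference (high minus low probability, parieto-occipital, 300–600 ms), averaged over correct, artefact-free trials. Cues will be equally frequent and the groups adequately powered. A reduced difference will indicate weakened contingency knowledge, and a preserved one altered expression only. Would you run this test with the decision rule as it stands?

Your counterbalancing and equal cue frequencies deal with shape and rarity effects, while randomising after training should balance initial knowledge. The 300–600 ms window ends before the target, so target responses cannot directly contaminate it. Keeping only correct trials could select somewhat differently between groups, although unequal trial counts alone would not bias a mean amplitude.

The harder issue is whether the P300 difference measures knowledge independently of its use. It reflects the attention and significance a cue receives, as well as what it predicts. Your penalty makes acting on the cue riskier, so participants could know the probabilities perfectly yet attend less to the shapes. They could also treat the low-probability shape as an important warning to withhold, increasing its P300. Either would shrink the difference with knowledge intact. Anticipatory negativity can also begin within your window and should vary with preparation, which is exactly what the penalty targets.

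Altered expression can therefore produce the very result you would label weakened knowledge, and greater power cannot separate them. A preserved difference would show that the cues are still discriminated, but would not guarantee unchanged knowledge, since heightened attention could offset a loss. Your initial contingency reports cannot settle this because they precede the penalty. You need to assess knowledge afterwards, under equal incentives.

I would not use the decision rule as it stands. Keep the design, but finish with probability estimates for each shape and a short, explicitly penalty-free block in both groups. Equivalent estimates and prompt recovery of the reaction-time advantage would support altered expression, whereas degraded estimates with a persisting deficit would support weakened knowledge. Base your conclusion on those outcomes, and treat the P300 as a measure of how penalties change cue processing.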